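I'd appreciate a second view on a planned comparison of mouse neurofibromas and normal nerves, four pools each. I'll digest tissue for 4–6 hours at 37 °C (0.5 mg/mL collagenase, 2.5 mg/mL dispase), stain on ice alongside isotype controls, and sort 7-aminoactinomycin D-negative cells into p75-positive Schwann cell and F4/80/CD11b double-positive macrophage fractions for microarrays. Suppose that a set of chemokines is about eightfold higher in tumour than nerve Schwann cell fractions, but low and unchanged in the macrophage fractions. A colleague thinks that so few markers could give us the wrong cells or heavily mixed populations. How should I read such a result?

Let's draw the two fractions and ask what contamination would have to do. Macrophages are the obvious alternative source of chemokines, but we have measured them, and these transcripts are low and unchanged. Adding those cells to the Schwann fraction cannot create an eightfold rise.

Could a third population be responsible? Some fibroblast-like cells can express p75, and mast cells might be carried along. If contaminants made up an extra 5% of the tumour fraction's RNA, they would need roughly 140 times the baseline expression to explain the result. That is possible for an individual chemokine, but less likely for the set, and it should bring conspicuous lineage transcripts with it. We can check Pdgfra, Ptprc and Cpa3 against Sox10 on the same arrays. Since p75 is an established Schwann lineage marker and we exclude dead cells, gross misassignment is unlikely.

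We should also consider the warm digestion, which can induce chemokines. Both tissues undergo it, though, and the macrophages show no general induction of this set. A tumour-specific Schwann response to digestion remains possible, but we have no particular reason to think it dominates, provided digestion times are matched.

So we should read this as higher chemokine expression in neurofibroma Schwann cells than in p75-positive nerve Schwann cells, which are mainly the non-myelinating kind. The markers are adequate for that conclusion, and your colleague's concern is unlikely to overturn it. In situ hybridisation with Sox10 would be a useful confirmation in intact tissue.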